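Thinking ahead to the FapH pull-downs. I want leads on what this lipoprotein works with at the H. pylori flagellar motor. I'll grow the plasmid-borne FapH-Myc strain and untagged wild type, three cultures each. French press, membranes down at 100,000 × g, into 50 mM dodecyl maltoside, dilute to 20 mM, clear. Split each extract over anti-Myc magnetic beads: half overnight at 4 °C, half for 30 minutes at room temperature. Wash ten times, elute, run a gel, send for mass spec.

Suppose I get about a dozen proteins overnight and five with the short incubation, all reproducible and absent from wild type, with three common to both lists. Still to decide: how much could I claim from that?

Anti-Myc beads recover FapH-Myc along with whatever stays attached through the washes, directly or through other proteins. The untagged extracts reveal what sticks to the beads and antibody.

Could the hits just be passengers in a shared piece of membrane? Wild type wouldn't control for that, but it would take membrane patches surviving extraction and washing. Dodecyl maltoside at 50 and then 20 mM is roughly 300 and 120 times its critical micelle concentration, so unrelated neighbours should mostly end up in separate micelles. After clearing and ten washes, an odd passenger may remain, but that is tolerable in a search for leads.

So I can claim about fourteen candidate partners that reproducibly co-purify with FapH-Myc, three of them under both conditions. Those three come first, especially any with flagellar links or a periplasmic or outer membrane location. The longer overnight list could reflect fuller capture or more time to associate in the extract.

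Direct binding and a role at the motor are questions for the follow-up, starting with reciprocal pull-downs and motility assays on deletion mutants.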